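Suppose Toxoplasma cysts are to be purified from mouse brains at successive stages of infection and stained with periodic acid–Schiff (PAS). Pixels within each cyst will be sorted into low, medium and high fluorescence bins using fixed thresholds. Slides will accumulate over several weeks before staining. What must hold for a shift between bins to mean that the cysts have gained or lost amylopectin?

Most people would first reach for methanol at −20 °C, reasoning that alcohol stops polysaccharide from leaching away. That argument comes from soluble glycogen and carries over poorly to insoluble amylopectin granules.

To see what the measurement needs, write background-corrected brightness schematically as I = kA, where A is amylopectin and k is the signal obtained per unit. For two harvests,

I₂/I₁ = (k₂/k₁) × (A₂/A₁).

Brightness therefore follows amount only while k stays the same. In purified mouse brain cysts of one type II line, at three to eight weeks, methanol fixation and storage yield less PAS fluorescence than paraformaldehyde and cold buffer, for reasons that are unknown. In this model, k is smaller.

A pixel clears threshold T when A exceeds T/k, so a smaller k sends pixels into lower bins. Methanol throughout retains the overall trend, whereas a switch introduces a step that resembles biology.

It follows that intensities from different methods must stay separate. Begin the series with 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, store in PBS at 4 °C, and repeat that at every harvest.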